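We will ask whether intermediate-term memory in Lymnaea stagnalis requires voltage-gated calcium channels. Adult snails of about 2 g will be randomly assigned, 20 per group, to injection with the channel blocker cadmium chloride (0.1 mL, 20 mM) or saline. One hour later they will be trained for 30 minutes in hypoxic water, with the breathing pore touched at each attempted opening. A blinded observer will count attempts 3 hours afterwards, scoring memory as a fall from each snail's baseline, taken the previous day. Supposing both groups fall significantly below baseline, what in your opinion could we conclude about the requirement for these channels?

Let's start with the dose. We inject 2 µmol of cadmium into a 2 g snail, giving roughly 1 mM if it spreads evenly. Binding will lower the free concentration, but tens to hundreds of micromolar can block calcium channels, and cadmium is not quickly eliminated.

Now, what does opening the pore require? We need a working respiratory rhythm generator, chemical synapses and muscle contraction, all of which depend on calcium entry. At this dose we should expect depressed breathing and probably general poisoning. Our memory score is also a fall in breathing attempts, measured against a baseline taken before injection, so a snail that remembers nothing could score very well. It may also attempt so few openings during training that it receives hardly any touches. Neither blinding nor the saline group separates these effects from memory.

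We therefore could not conclude that the channels are dispensable, or that they are required. The saline fall is consistent with memory, while the cadmium fall most likely reflects respiratory suppression. We should first find a dose, or a more selective blocker, that leaves untrained snails breathing normally at both training and test times. Then we can compare trained snails with yoked controls receiving non-contingent touches within each treatment. If no effective blocking dose spares breathing, this assay cannot answer the question.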